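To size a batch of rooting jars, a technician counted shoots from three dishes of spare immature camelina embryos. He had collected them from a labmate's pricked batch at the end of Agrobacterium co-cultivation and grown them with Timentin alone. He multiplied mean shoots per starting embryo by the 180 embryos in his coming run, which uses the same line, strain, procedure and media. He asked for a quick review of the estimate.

His estimate is sound. Forecasts of this kind can fall short when the pilot omits inoculation, since preliminary evidence suggests that inoculating pricked camelina embryos can double their shoots or better. His spares, however, were collected after both pricking and co-cultivation, and they grew without selection, just as the coming batch will. Any stimulation or infection damage is already in his mean, and adjusting for either would count it twice. He should prepare jars for 180 times that mean, with his usual few extra.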